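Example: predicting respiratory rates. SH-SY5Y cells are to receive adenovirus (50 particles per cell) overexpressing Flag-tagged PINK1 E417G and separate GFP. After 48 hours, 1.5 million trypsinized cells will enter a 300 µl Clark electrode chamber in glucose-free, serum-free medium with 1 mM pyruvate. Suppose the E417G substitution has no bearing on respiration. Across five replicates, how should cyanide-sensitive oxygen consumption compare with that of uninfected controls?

If the substitution has no bearing on respiration, I am effectively comparing cells carrying adenovirus, GFP and extra PINK1 with untouched cells. I therefore need to ask whether that package changes oxygen use. Assuming the usual replication-defective vector, 50 particles per cell is a moderate dose, and 48 hours of expression should impose a fairly small burden. Extra PINK1 could promote mitophagy, but polarized mitochondria continually import and cleave it for degradation, and nothing here deliberately depolarizes them. Since resting cells also respire below capacity, a clear fall would require substantial mitochondrial loss or a change in ATP demand. I have no good reason to predict either.

Next I follow the fuel. Without glucose, glycolysis contributes little, but pyruvate enters intact cells and feeds the mitochondria directly. The chamber holds 300 nmol of it, far more than the dissolved oxygen could oxidize, even if some becomes lactate or alanine. Trypsinization and serum withdrawal may shift the absolute rate, but both groups experience them, and loading equal cell numbers accounts for cells left behind at harvest, provided viability is similar.

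Then I follow the oxygen. Air-saturated medium at 37°C provides roughly 60 nmol in 300 µl. At a rough 1 to 2 nmol per minute per million cells, that lasts 20 to 40 minutes, which is ample for a linear slope. Consumption by the electrode and most nonmitochondrial oxidases persists after cyanide and is subtracted, leaving essentially cytochrome oxidase activity.

I would expect cyanide-sensitive oxygen consumption to be about the same as in uninfected controls, with a ratio near 1 and ordinary scatter across the five replicates. If a difference did appear, GFP-only and wild-type PINK1 viruses would show whether it came from the vector or from overexpression.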